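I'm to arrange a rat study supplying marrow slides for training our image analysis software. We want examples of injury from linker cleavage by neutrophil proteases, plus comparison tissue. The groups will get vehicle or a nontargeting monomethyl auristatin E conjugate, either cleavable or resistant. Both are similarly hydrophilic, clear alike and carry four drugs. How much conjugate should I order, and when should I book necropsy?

Both answers depend on when the lesion exists, and necropsy gives me just one look. If I borrow the date from a faster process, something still developing will seem absent. It's like judging enzyme refolding by the first moments of an assay, while a chaperone is still holding up the assembly of perfectly usable subunits.

Our standard slot falls within a week of one dose. Damage then seems mostly tied to hydrophobicity, whereas cleavage injury is probably cumulative. I could collect two nearly normal sets of slides and teach the software that one is diseased.

The evidence is thin and the minimum course unknown, so I'll keep all four weekly doses: 10 mg/kg intravenously on days 1, 8, 15 and 22. Six rats averaging 300 g need 72 mg, so I'll order 100 mg of each conjugate. I'll request neutrophil and reticulocyte counts on days 8, 22 and 29, and book sternum and femur collection for day 29.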